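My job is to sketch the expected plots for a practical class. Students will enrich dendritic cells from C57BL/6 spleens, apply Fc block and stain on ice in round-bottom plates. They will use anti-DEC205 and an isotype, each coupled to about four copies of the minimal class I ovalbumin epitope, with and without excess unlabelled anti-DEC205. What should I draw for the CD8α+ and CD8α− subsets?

Everyone will ask about Fc receptors, but those will already be blocked.

I was about to draw the pattern for the plain antibodies, yet these have been modified. Whatever is fastened to a protein becomes part of its surface and can change its behaviour. There is a kinase mutant that looks functional or nearly dead depending on its purification tag, for reasons still unsettled.

Here both antibodies wear the same peptide, so any binding through it would appear with both. If I drew flat controls, students would think their technique had failed.

This epitope does bind dendritic cells, even on ice, through an unidentified partner. For anti-DEC205, I'll draw bright CD8α+ cells, modestly shifted CD8α− cells and incomplete blockade. The isotype gets a weak shift in both. I'll need a pilot for the sizes. I'll also add wells given 15 µM free peptide 15 minutes early, which should remove most isotype signal and part of the targeted signal. A CpG-bearing version would bind by another route and need oligonucleotide competition as well. For a clean demonstration of targeting, I'll request a longer-peptide conjugate or, better, a full-length ovalbumin fusion.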